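RNA interference is meant to reveal what a gene does by silencing it. If the flies sicken, and cutting the gene with CRISPR in their tissues sickens them too, you feel sure. Yet inherited mutants lacking the gene may be healthy. Possibly you have two artifacts, indistinguishable by so blunt a readout.

Or take a glowing reporter, checked with an antibody against the protein it replaces. If the reporter carries a fragment which that antibody recognizes, you see perfect overlap, faithful expression or not. Both times, you asked for a second opinion from a witness who could be fooled along with the first.

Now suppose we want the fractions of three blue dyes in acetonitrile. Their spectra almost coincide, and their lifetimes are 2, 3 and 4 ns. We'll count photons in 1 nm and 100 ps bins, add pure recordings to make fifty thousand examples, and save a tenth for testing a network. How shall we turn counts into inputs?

Notice that our witness, the saved tenth, comes from the training recipe, so it will vouch for that recipe's mistakes. Divide each matrix by one number, and the network will probably learn faint spectral distinctions that real mixtures needn't honour. We would announce sub-point accuracy while possibly being ten points out.

A better witness only detects this, so we must also change the inputs. Add the references first. Throw away the dim channels, because rescaling would inflate their noise. Then bring each wavelength's decay to a height of one, for synthetic and real data alike, leaving lifetime to distinguish the dyes. Experience with this fix is narrow, so finish by testing it on solutions you have mixed to known fractions.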